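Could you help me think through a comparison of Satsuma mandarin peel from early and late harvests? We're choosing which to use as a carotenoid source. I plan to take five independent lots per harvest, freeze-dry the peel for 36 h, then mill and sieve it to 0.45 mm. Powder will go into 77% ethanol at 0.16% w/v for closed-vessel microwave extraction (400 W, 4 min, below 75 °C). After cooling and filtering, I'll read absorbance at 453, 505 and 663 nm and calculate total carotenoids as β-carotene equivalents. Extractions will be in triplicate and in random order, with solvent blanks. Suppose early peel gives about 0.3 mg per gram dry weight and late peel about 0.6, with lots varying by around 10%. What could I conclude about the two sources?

On those numbers, late peel yields about twice as much carotenoid per gram of dry weight. With five independent lots per harvest and roughly 10% variation, the 0.3 mg/g gap is far beyond the scatter, and it fits the accumulation of carotenoids as mandarins ripen.

Carotenoids are heat sensitive, so could the microwave step have created the difference? If both peels really held the same amount, early peel would have to lose about half its pigment while late peel lost almost none. Four minutes below 75 °C in a closed vessel is mild treatment, and any losses should be modest. Both harvests also get the same heating, in random order, so a similar fractional loss would lower both values slightly and preserve the ratio. Even somewhat different stabilities among their pigments would fall well short of a twofold effect.

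The straightforward conclusion holds. Late-harvest peel is the better source under your extraction conditions, giving about 0.6 versus 0.3 mg of β-carotene equivalents per gram of dry peel.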